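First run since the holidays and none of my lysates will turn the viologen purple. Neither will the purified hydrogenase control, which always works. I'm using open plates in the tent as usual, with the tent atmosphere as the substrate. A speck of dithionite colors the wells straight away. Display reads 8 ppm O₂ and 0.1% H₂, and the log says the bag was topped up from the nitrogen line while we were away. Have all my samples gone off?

Your samples are probably fine, but they have almost no substrate. The nitrogen top-ups have left only 0.1% H₂, against the usual 2 to 3%. Dithionite shows that the dye works, and the failed control fits a lack of hydrogen.

Purge with your usual forming gas, typically 5% H₂ in nitrogen, until the display reads 2 to 3%. Let the catalyst clear the oxygen, regenerating it if the reading stays up, and equilibrate your buffers. Run the control first, allowing 30 to 60 minutes for reactivation.

For a quicker answer, test the control in a sealed vial flushed with H₂ outside the tent. If it stays colorless, add just enough dithionite for a faint tint and watch for deepening. Thaw a fresh aliquot only if that fails.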